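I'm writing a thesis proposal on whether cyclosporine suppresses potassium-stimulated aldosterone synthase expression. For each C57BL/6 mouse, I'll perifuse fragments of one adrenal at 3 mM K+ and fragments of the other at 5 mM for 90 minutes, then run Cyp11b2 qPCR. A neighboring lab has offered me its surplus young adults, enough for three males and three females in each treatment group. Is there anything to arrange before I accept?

Ask for six females per group instead. Your stimulus should approximately double the transcript in female glands, but expect male glands to sit near 1.0-fold. Averaging them leaves only about half the induction for cyclosporine to suppress. Also arrange an overnight feed with less than 0.02% potassium. The known recipe includes it, though whether omitting it matters remains untested. There isn't much evidence on males yet, so those surplus ones could go into a separate vehicle-only check, with females showing that the preparation works.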